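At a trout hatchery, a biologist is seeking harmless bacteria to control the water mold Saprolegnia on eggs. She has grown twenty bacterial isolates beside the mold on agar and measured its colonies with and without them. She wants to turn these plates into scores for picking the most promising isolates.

Diameter reflects accumulated growth, which later death does not erase. Thus inhibition, 100 × (diameter alone − paired diameter)/diameter alone, cannot reveal killing. Only living hyphae grow again, so move equal mold plugs from every plate to fresh agar, avoiding bacteria and flagging carryover. Once controls grow well, calculate 100 × treated regrowth/control regrowth, excluding the plug. Zero suggests death, while 100 means recovery.

Select on both scores. Include two or more mold strains, because killing can be strain-specific, and an inactive bacterium, because any neighbor can slow growth. Test killers and suppressors on eggs, since either might protect better.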